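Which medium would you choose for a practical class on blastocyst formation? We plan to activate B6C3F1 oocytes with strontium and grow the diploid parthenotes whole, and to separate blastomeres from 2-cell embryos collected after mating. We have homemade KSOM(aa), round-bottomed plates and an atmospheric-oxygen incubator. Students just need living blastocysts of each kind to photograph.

Best answer: Seeing two manipulations in one plan, I'd check whether any specimen receives both, because conditions adequate for each can prove inadequate for the combination. With these two, that matters: blastomeres separated from parthenotes can largely fail in KSOM(aa), for unknown reasons. Anyone growing those should start with a single-step human IVF medium and compare media on the split parthenotes before settling numbers.

Your parthenotes stay whole, however, and the embryos you separate are fertilized. No embryo gets both treatments, and KSOM(aa) is adequate for obtaining blastocysts from each of your groups.

Use the KSOM(aa) you have. Equilibrate it as usual, culture at 37°C, and give each separated blastomere its own well for about 72 hours. Plan the class numbers from your ordinary yield for each group.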